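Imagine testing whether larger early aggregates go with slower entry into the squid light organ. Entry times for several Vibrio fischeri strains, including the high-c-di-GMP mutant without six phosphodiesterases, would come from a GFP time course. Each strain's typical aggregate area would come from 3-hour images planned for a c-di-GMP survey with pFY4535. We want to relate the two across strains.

Each area reflects a strain together with its plasmid. With pFY4535, the high mutant forms small, diffuse groups in squid, while with GFP it forms substantial aggregates. Its entry time would therefore be paired with too small an area, which could flatten or reverse the relationship.

It follows that size must come from plainly labeled cells. Inoculate separate hatchlings with pVSV102 versions and score areas and counts at 3 hours, zeros included. Retain host sensor ratios only for strains matching that reference, which excludes the high mutant, and fit entry time against the GFP areas.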